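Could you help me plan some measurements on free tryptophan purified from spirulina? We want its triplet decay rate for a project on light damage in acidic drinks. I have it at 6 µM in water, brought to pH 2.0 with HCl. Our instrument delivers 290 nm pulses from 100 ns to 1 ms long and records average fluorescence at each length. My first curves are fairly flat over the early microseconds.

These curves arise because molecules accumulate in dark states during each pulse, so longer pulses give lower average fluorescence. In unbuffered acid, light also appears to convert dim tryptophan cations into brighter zwitterions. The resulting rise, over 0.5–10 µs, can cancel the triplet decay, so your flat curves may conceal a substantial triplet.

1. Remake the sample with 40 mM HEPES (0.477 g per 50 mL), titrating to pH 2.0 before making up to volume. Even this far outside its buffering range, HEPES suppresses the rise, evidently by accelerating proton exchange.
2. Compare concentrations from 0 to 40 mM at your highest irradiance, confirming that the shape stops changing.
3. Record at 1% duty cycle across 5–90 kW/cm², including a deoxygenated sample.
4. Fit globally with a triplet, a radical and a slower dark state. For triplet amplitude A and relaxation rate λ, the decay rate is λ(1 − A).

The neutral value in air, about 0.74 µs⁻¹, is only a guide, since it has not been independently established in acid.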